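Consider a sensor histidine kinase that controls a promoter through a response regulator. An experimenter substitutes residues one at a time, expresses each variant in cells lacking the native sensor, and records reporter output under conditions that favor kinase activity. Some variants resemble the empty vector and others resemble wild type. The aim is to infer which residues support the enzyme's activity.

Purify the variants that resemble wild type and measure their autophosphorylation rates. The need follows from how output arises.

Let a be kinase activity relative to wild type. In a simple model, the fractional response is R = a/(a + K), where K is the activity giving half the maximal response. Whenever a greatly exceeds K, R is nearly 1. If K is small, most activity can disappear with almost no change in R. Replication cannot steepen this plateau, and a Western blot measures abundance without measuring a.

We therefore need a signal proportional to a. Early in incubation with [γ-32P]ATP, background-subtracted label per protein follows y ≈ cat, where t is time and c is a shared constant. Hence a = mutant slope / wild-type slope.

Obtain y from SDS-PAGE, autoradiography and Coomassie staining, using equal protein, linear-range times and at least three repeats. An acceptor histidine-to-alanine mutant supplies the background.

Call a residue important when the confidence interval for a lies below a cutoff outside wild-type variation, arbitrarily 0.5 to start. Without this measurement, normal output leaves its contribution undetermined.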